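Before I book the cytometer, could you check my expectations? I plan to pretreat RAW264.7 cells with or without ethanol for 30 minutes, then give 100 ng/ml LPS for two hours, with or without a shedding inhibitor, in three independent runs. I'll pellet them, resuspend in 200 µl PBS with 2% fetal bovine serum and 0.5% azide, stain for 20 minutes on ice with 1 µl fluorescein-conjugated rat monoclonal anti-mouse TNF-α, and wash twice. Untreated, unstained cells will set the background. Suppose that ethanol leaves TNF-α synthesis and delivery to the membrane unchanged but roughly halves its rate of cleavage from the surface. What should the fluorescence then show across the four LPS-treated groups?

I'll follow the TNF-α from its source. LPS induces the membrane precursor, which reaches the surface and is either cleaved or internalised. Cleaved TNF-α leaves with the supernatant, and internalised protein is inaccessible in intact cells, so the antibody reports what remains outside. That pool is roughly the delivery rate divided by the combined removal rate constants. Halving cleavage can therefore double it if cleavage dominates, with a smaller rise if internalisation contributes. Blocking cleavage removes the step on which ethanol acts.

Could the difference disappear during handling? Pelleting removes the ethanol and inhibitor, and azide does not directly stop the protease. Several warm minutes could allow shedding to resume, but ice slows both cleavage and internalisation greatly. With prompt chilling, cold washes and harvesting without trypsin, I expect the differences to survive.

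At the staining step, rat IgG can bind macrophage Fc receptors, which unstained cells won't reveal and 2% serum won't reliably block. To create a false pattern, though, that binding would have to change substantially with brief ethanol or inhibitor exposure. All four groups receive the same LPS and antibody, so a similar offset is much likelier. It would compress the ratios, especially in the dimmer pair, while preserving the order. I would add Fc block and a stained, unstimulated sample to help estimate the specific signal.

I expect LPS alone to be dimmest, and ethanol plus LPS to be brighter, by up to about twofold in specific signal and less in raw fluorescence. Both inhibitor groups should be brightest and approximately equal, with a slight ethanol advantage if inhibition is incomplete. An ethanol-associated increase that largely disappears when shedding is blocked is the pattern your hypothesis predicts.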